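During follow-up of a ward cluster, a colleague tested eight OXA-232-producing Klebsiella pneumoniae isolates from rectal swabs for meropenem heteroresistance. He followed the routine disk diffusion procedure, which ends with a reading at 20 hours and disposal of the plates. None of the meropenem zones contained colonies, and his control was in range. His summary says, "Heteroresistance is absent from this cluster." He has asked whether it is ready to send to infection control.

His procedure suits susceptibility categories, but it stops too soon for this conclusion. OXA-232 belongs to the OXA-48-like family, whose producers can show an empty zone at 20 hours and colonies within it at 40. All eight results should read "undetermined", and the work needs repeating as follows.

1. He should inoculate Mueller–Hinton plates with the isolates and a susceptible control. Each gets a 10 µg meropenem disk and, ideally, a second disk with 10 µg meropenem and 5 µg avibactam.
2. After 18–20 hours at 37 °C, he should photograph the zones, count colonies inside them and measure them. Later diameters must not be used for categories.
3. Above all, he should reincubate those very plates to a total of 40 hours, then search each zone against its photograph for even a few new colonies.
4. Concern about ageing drug calls for a control held just as long, because stopping early would hide the colonies he is seeking. A clean control zone weighs against decay as the sole cause, whereas growth there means starting over.
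5. He should examine the combination zone. If it stays empty while the meropenem zone gains colonies, an avibactam-sensitive enzyme is probably involved, even if the zone is hardly wider. Metallo-beta-lactamases escape avibactam and cannot be checked this way.
6. Discrete K. pneumoniae colonies on either day make an isolate positive. A zone still clear at 40 hours makes it screen-negative, and no zone means resistant.

The new summary should state the incubation time, when colonies first showed and, separately, carbapenemase status. It should avoid "absent" and any promise about treatment, since cells rarer than about one in 100,000 can go unseen.

The 40-hour reading rests on little evidence, and late colonies might partly reflect local enzymatic breakdown of meropenem. Confirmation requires population analysis profiling and a comparison of colony and parent minimum inhibitory concentrations, done quickly because resistance may wane without the drug.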